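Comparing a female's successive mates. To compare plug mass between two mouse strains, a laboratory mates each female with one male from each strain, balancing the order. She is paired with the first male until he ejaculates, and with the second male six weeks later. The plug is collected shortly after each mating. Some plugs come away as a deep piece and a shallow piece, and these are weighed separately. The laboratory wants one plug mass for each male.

Most people would begin by summing the pieces from each collection and crediting the male who had just mated. That is the correct procedure here.

It would be unsafe if the second male had mated while the first male's plug could still be in place. After such closely spaced matings in bank voles, the piece at the cervix can hold material from both animals, even when it separates cleanly. Individual masses must then be treated as missing and plug size estimated another way.

These matings, however, are six weeks apart, and a mouse plug is normally lost within a day or two. Anything left after the first collection is long gone by the second. Each collection therefore represents a single mating, and its deep and shallow pieces have the same owner.

Check that recovery was complete, total the pieces, and analyse broken and whole plugs together. Compare the strains with a model that includes mating order and accounts for the two measurements from each female. No plug needs to be excluded or tested for origin merely because it broke.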